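Three probes may target one gene in a single-cell RNA assay, yet one can supply nearly every count, possibly because they bind or join unequally. Genes with fewer working probes therefore look quieter than they are.

In reptile blood, a PCR intended for the parasite Hepatozoon can prefer a relative, giving a clean sequence of that relative from an animal carrying both. Each assay confuses being hard to recover with being scarce.

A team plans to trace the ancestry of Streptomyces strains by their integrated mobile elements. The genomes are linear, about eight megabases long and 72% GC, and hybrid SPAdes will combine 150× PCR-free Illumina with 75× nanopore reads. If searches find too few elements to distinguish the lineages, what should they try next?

Everything here depends on one route of recovery. If that route disfavours certain sequences, more data will repeat the omissions. The short-read library is probably this team's uneven probe set: SPAdes builds its graph from it, and long reads mainly resolve what is already there. Omitted elements would masquerade as evolutionary losses.

At extreme GC, hybrids can drop entire gene clusters, although some laboratories get nearly complete ones. Unlike the parasite survey, this project already holds its independent test. Before buying more reads, assemble the nanopore data alone, polish with the short reads, and align both assemblies as DNA. Score an element absent only if the long-read assembly and raw long reads both lack it.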